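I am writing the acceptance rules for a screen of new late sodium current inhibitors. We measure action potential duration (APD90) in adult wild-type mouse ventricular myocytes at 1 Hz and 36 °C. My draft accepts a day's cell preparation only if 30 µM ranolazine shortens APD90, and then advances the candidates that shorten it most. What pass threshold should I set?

Replace the reference drug first, because your rule would discard good preparations. Ranolazine at this concentration prolongs mouse APD90 despite blocking late sodium current. Mice have negligible IKr, but the drug presumably reaches other currents.

Use the more selective eleclazine at 10 µM. It shortens APD90 in wild-type cells, whose basal late current apparently suffices to affect repolarization. Existing data are too few to supply a cutoff, so pilot it against time-matched vehicle across several isolations. Compute 100 × (drug APD90 − baseline APD90)/baseline APD90 per cell, and choose a threshold that separates shortening from drift. Track APD90 − APD25 too, to capture changes late in repolarization.

Your ranking also needs a direct check, since a candidate could behave like ranolazine. At the screening concentration, deliver one-second steps from −120 to −20 mV every ten seconds. Subtract the current persisting in sodium-free N-methyl-D-glucamine solution, integrate across 350–800 ms, and divide by capacitance. Flag compounds that block yet prolong as having possible additional targets. Do not treat these rankings as forecasts of human QT effects.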